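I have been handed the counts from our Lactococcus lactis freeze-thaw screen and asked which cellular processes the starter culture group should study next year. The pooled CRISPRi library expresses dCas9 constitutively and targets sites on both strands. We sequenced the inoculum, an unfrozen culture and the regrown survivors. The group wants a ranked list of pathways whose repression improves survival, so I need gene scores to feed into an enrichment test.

With dCas9 always on, strong coding-strand guides against ribosomal genes probably vanished before freezing, so my ranking could miss translation entirely. Template-strand guides repress mildly and persist, giving me partial loss-of-function alleles of these dosage-sensitive genes. I will score them separately as log2(frozen/unfrozen) guide frequency and compare each functional class with non-targeting controls. I expect ribosomal guides to shift upward together, since reduced translation can protect cells. That evidence comes from antibiotics in one species, and slow growth can mimic protection, so I need absolute colony counts before recommending anything.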